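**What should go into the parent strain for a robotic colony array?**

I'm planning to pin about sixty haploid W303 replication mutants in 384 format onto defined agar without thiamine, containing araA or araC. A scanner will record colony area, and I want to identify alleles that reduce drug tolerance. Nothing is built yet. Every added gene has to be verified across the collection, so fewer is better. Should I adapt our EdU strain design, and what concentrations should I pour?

Use two human genes, adenosine kinase (ADK) and deoxycytidine kinase (DCK). Adapting the EdU design would carry over hENT1, and W303 on your medium becomes sensitive to both drugs without that transporter. Its own uptake is adequate, and the kinases provide the activation it is short of. Pinning the cells by robot changes none of this.

1. Put both genes on one cassette at LEU2. A workable arrangement is TEF1 promoter, ADK and CYC1 terminator, followed by ADH1 promoter, DCK and ADH1 terminator. Make a Pol δ proofreading mutant of this parent as your sensitive reference.

2. Cover all the collection's nutritional requirements in the agar, including uracil or leucine where needed. You can drop adenine if every strain synthesises it, but keep it for ade2 strains.

3. Find the doses before building the collection. Spot threefold dilutions of plain W303, the parent and the reference on DMSO and a series such as 10, 25, 50, 100, 200 and 400 μM of each drug. Follow them for five days. Pin the same strains on that series too, so your choice reflects the robot's inoculum. Don't simply borrow 10 μM from strains that also have hENT1 and thymidine kinase, as it isn't established for the kinase pair alone.

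4. If the reference tracks the parent at every dose, confirm expression of both kinases. After that, hENT1 is worth a try followed by another titration, though it isn't known to increase sensitivity.

5. Build the collection and blot for ADK and DCK in the strains you compare, because an expression difference can look like an allele effect. Add gemcitabine plates for specificity. In the four-gene background, that drug hits proofreading mutants and their parent equally.

6. Pin the array on DMSO, on a dose that shrinks the reference colonies while sparing the parent, and on a higher dose for subtle alleles. Divide each strain's area on drug by its area on DMSO, and follow up those whose ratio falls reproducibly below the parent's.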